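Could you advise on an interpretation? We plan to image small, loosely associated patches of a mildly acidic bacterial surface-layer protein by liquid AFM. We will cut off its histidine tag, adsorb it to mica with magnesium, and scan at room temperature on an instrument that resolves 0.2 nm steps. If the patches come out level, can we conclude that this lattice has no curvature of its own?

Sensitivity is the obvious question, but your instrument would easily see a rim a nanometre high.

I would hesitate because your pliable specimen will lie directly against a hard plane. Adhesion can pay the cost of straightening a weak assembly, so that curved and planar ones end up looking alike. With magnesium binding your patches to mica, the error would be towards flatness, and you might dismiss a real tendency to bend. This probably happens with microcompartment shell proteins, though for surface layers it is only a suspicion.

Before concluding anything, image the protein with its tag and linker left on, so that a flexible, positively charged tether can hold it to the mica. Many surface layers need divalent cations to assemble, but if yours does not, omit them and borrow the shell-protein starting conditions of 50–100 ng at pH 6.5, going to pH 6.0 if nothing sticks. A tethered layer should stand slightly taller than the protein's own thickness. Take profiles across isolated patches: curvature there would show that the level result depended on the mounting, while level profiles would strengthen your reading without proving it.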